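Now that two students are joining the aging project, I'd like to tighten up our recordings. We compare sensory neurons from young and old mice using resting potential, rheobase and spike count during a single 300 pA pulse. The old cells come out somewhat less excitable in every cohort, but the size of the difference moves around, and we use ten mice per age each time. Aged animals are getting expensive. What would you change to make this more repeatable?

I'd replace the single 300 pA pulse with a full input-output curve. One fixed current is below threshold for some neurons and near depolarization block for others, so small changes in the cells you sample can swing the result. Try 1 s steps from 0 to 1 nA in 50 pA increments, 10 s apart, with finer steps near rheobase. Measure resting potential first, then hold at -60 mV. Make area under the spike count curve your primary outcome, record capacitance and input resistance, and keep your original pulse to link to earlier cohorts.

Next, control the cell mix. Fix the ganglion levels and size window, and ideally add a marker such as IB4. Report the proportion of single and repetitive firers, since a few repetitive cells can dominate a mean.

Prepare a young and an old mouse together, with the same enzyme lot, temperature and time in culture. Have each student record both ages blind, using written acceptance criteria, and let them practice on shared young preps until their numbers agree. Log rejected cells too, as old neurons may survive dissociation differently.

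Before buying more animals, fit your existing data with a mixed model including mouse and cohort. With ten mice per age, estimates will wander by roughly 0.45 between-mouse standard deviations through chance alone, so your consistent direction is encouraging. If most variance lies within mice, more cells per mouse is the cheaper fix.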